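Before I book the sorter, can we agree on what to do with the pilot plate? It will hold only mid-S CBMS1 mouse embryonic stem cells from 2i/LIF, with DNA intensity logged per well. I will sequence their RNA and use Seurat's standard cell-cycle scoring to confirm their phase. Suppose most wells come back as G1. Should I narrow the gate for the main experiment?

Expect that result even from a good sort. Standard scoring of DNA-verified S-phase CBMS1 cells by themselves calls the majority G1, a label that only means both scores were negative. Across S-phase, its few S calls mark early cells and its few G2/M calls mark late ones, so it cannot confirm your gate.

Place each well's logged intensity on the culture's DNA histogram. If the wells lie clearly between the G1 and G2/M peaks, record them as S-phase, keep them whatever their labels, and use the same gate for the main experiment.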